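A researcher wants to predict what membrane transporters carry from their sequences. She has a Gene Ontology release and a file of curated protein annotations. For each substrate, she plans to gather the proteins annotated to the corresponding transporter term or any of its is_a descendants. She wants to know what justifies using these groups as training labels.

Each label follows from two premises: the protein performs activity T, and every is_a link along a path from T to the class term is true. Evidence codes support only the first. One false link can therefore mislabel a whole correctly annotated family. The 2025-03-16 release, for instance, places glutamate-gated ion channels under amino acid transporters, although they conduct inorganic ions.

To test the second premise, compare each contributing term's definition with the class definition and locate any false links. Then match direct annotations against this set:

Allowed terms = (root and descendants) − (misplaced terms and their descendants).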